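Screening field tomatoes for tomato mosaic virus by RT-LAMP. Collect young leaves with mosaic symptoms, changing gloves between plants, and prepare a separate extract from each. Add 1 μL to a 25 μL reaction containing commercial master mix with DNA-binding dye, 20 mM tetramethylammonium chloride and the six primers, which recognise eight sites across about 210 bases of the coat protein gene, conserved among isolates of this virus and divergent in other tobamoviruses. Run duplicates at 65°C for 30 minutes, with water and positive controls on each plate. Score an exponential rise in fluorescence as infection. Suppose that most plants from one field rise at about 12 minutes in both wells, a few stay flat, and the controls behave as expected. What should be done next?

If the field diagnosis proved wrong despite good controls, one explanation would be amplification of a relative, such as tobacco mosaic virus or tomato brown rugose fruit virus. Neither water nor a positive control tests for that. However, LAMP needs several sites to be recognised in the right arrangement, and these eight are divergent in other tobamoviruses. A heavily mismatched template would be expected to amplify late or not at all. Reproducible rises at 12 minutes would require efficient priming, so cross-reaction is an unlikely explanation, although a positive result does not exclude a second virus in the same plant.

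Another explanation would be transfer of sap during sampling or extraction, which water added at the plate cannot reveal. The virus is stable and abundant, so traces can be detected. Here, though, gloves were changed and extracts were prepared separately, and trace transfer would tend to give later, more scattered rises. It might account for an odd plant, but hardly for prompt amplification in most of a symptomatic field. Clean water wells and flat field samples also argue against general reagent contamination or primer artefacts.

The flat samples could conceal failed or inhibitory extracts, since the positive control does not pass through each leaf preparation. With a 25-fold dilution into the reaction and so much virus in infected symptomatic leaves, the failure would need to be severe. It would alter only those few calls.

The next step is to report the positive plants as infected with tomato mosaic virus and begin control: remove or segregate affected plants as practical, handle them last, disinfect tools and hands, and review the seed source and resistant varieties. The flat plants should be recorded as not detected, with a fresh extract or tests for other mosaic viruses if their individual status matters. Action on the field need not wait for further confirmation.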